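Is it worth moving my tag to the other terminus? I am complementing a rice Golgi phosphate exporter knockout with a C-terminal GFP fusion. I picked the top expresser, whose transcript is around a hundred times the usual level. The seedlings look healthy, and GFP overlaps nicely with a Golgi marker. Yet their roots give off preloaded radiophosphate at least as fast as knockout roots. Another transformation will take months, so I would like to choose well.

Spend that transformation on changing the promoter. At your expression level, an active fusion can look like a null. The knockout apparently secretes phosphate stranded in the Golgi, whereas an overexpressor probably releases it through a little transporter in the plasma membrane. Healthy plants and good marker overlap are compatible with this.

Make at least two native-promoter lines and check their transcripts against wild type. Assay them with wild type, the knockout and your present line. Load for about two hours, wash cold, chase in unlabeled phosphate, and divide medium counts by medium plus tissue counts. If the new lines return to wild-type values, your tag is fine.

While you wait, investigate the present construct as a possible gain of function. Express it transiently in wild-type leaves against empty vector, where increased release cannot mean failed rescue. Also check that sulfate release is normal in your rice, and search its protoplasts for dim GFP coinciding with a plasma membrane marker. These checks matter because the evidence for the surface route is indirect, and the effect varies between proteins.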